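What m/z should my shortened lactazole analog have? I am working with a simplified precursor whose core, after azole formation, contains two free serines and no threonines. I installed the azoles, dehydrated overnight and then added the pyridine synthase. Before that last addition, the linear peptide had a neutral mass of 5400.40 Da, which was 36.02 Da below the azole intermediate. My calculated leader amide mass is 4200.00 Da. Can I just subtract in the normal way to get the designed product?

Each dehydration removes 18.011 Da, so the product mass depends on how many sites react before the ring closes. That number can vary with the order of enzyme addition when a core has serines beyond those needed for cyclization. Wild-type lactazole, for instance, comes out mainly one water light if dehydration finishes before the synthase arrives, and one water heavy if both enzymes are added together after the azoles.

Your core has only two free serines, and pyridine formation needs both as dehydroalanines. There is no spare site to overreact, and your 36.02 Da loss shows that both have been converted. So yes, subtract normally.

The neutral macrocycle is the modified precursor minus the leader amide minus one water: 5400.40 − 4200.00 − 18.011 = 1182.39 Da. Look for m/z 1183.40 at 1+ and 592.20 at 2+, using windows of about 0.1 m/z. Include the routine traces for one water on either side, the leader amide and leftover linear peptide, then confirm by MS/MS. You have no reason to change your schedule.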